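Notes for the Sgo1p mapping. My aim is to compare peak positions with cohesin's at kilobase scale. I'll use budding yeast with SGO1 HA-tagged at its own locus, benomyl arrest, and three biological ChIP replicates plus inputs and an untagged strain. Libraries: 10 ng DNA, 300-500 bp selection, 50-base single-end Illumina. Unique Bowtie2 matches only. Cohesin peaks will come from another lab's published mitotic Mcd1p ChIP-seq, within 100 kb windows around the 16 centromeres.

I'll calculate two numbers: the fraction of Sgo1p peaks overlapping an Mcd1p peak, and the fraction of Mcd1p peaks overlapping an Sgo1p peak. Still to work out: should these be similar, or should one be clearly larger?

Both fractions have essentially the same numerator, so their ratio depends on how many peaks each protein has. Yeast cohesin peaks occur roughly every 10 to 15 kb, giving about 7 to 10 per window, or 110 to 160 overall. Sgo1p is recruited through kinetochore-associated Bub1 and concentrates at the centromere and nearby cohesin-rich sites, mostly within roughly 10 kb on either side. Benomyl removes tension and preserves that binding. About three peaks per chromosome would give roughly 50.

The borrowed cohesin map could differ through strain, arrest or processing. However, cohesin positions are largely set by centromeres and convergent genes, which laboratory strains share. Peak heights and marginal calls may change, but erasing a two- to threefold excess would require losing most arm peaks. That is unlikely with both datasets analysed comparably on the same assembly.

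Resolution and mappability are also adequate. Fragments of 300 to 500 bp are over twenty times shorter than typical peak spacing, and 50-base reads map uniquely across most of these regions, losing mainly the occasional Ty element.

The fraction of Sgo1p peaks overlapping Mcd1p should therefore be clearly larger. As a rough illustration, 45 shared peaks would represent 90% of 50 Sgo1p peaks but only 35% of 130 Mcd1p peaks. This asymmetry would mean that Sgo1p occupies a centromere-proximal subset of cohesin sites, and the two fractions should converge as the windows are narrowed.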